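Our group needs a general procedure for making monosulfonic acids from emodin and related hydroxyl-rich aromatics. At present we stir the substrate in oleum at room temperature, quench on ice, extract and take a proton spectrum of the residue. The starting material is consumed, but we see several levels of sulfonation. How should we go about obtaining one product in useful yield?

The usual response is to weaken the reagent or separate the products, but both assume that the first spectrum shows the final composition. Sulfonation can run backward after excess sulfur trioxide is removed. With emodin, about three hours in acetonitrile/hexane at room temperature clears both the tri- and disulfonated compounds and leaves essentially one monosulfonic acid. Ranking positions by activation and crowding suggests which group leaves first, but cannot tell you where the loss stops.

Build that interval into your procedure. Record a timed initial spectrum, then stir all the crude in acetonitrile/hexane without first neutralizing or exhaustively drying it. Examine each liquid layer and any solid at one and three hours. Calculate mole fractions as xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ), where I is a resolved integral and n is its proton count. Use an internal standard to confirm that product accumulates, and watch for returning parent arene. Purify when the polysulfonated signals disappear.

This behavior is established only for emodin, so let a time course set the endpoint for each relative. Unactivated arenes generally require hot aqueous acid.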